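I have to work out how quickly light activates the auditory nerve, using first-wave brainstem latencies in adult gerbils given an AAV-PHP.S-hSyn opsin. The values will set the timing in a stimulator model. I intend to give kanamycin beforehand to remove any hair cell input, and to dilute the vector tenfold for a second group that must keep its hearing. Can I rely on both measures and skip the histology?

Is kanamycin a workable control? Yes. In adult gerbils I can give 3 µL at 100 mg/mL through the round window a week before the vector, and optical brainstem responses don't need inner hair cells.

Dilution is only something to try. This capsid and promoter can label inner hair cells in adult gerbils, and there may be no dose that spares them while labelling enough neurons.

That matters for timing. Near threshold, the first wave comes roughly 0.7 ms later in ears with labelled inner hair cells. Thresholds and amplitudes look much the same, so they wouldn't warn me. Nor can I subtract a fixed delay, since what a complete, largely labelled row contributes is still unknown.

I'll stain about three diluted-dose ears and one from an untreated gerbil for reporter, calretinin and parvalbumin, then count surviving and labelled inner hair cells in each turn. I'll base the model on the deafened group, and add the hearing group only if it shows labelled neurons beside an intact, unlabelled row.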